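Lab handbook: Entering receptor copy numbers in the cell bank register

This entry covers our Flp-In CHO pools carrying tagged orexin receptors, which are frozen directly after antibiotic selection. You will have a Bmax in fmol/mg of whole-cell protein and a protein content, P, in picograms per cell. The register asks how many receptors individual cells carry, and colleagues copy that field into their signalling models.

A lone figure can overstate how many cells respond and understate their receptors, because single-site pools may span undetectable to very high expression.

1. Label 0.602 × Bmax × P as the mean, because binding hides variation.
2. Stain the compartment your radioligand reaches, alongside parental cells, because resistance does not prove expression.
3. Scale background-corrected single-cell intensities to that mean, keeping negatives, which binding also averaged.
4. Without staining, enter "shape unknown", so modellers test 0–50% negatives and expresser CVs of 35–150% at that mean. If conclusions differ, measure.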